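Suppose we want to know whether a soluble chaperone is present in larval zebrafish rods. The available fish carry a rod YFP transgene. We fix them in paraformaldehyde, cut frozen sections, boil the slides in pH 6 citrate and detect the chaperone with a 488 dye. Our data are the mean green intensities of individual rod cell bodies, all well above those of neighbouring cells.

Measure the chaperone in far-red, leaving green to YFP unless you have shown that it is quenched. The reason follows from where the light originates.

A rod's green intensity is G = T + N + B + sY. Here T is target staining, N is nonspecific staining, B is background, Y is the original reporter brightness and s is the fraction surviving treatment.

Reading G as antibody signal assumes that s is zero. Boiling can achieve that for GFP, but YFP and DsRed can endure both boiling and lithium borohydride. G can therefore be large when T is zero. Shape cannot separate the terms, because both proteins would fill the cytoplasm.

Omitting all antibodies leaves B + sY, while an equally treated, unstained non-transgenic sibling gives B. Subtract these at the staining exposure to estimate sY. Make this measurement yourself, since the evidence is qualitative and labs disagree.

In far-red, the YFP term effectively drops out. Rod signal there supports expression, provided the antibody is validated and same-line sections lacking primary are blank.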